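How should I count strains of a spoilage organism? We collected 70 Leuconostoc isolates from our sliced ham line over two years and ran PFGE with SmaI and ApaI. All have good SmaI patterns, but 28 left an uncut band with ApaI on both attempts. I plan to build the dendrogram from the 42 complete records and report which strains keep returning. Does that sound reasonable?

Best answer: Keep all 70. A whole clone can resist one enzyme, so those 28 could include your main resident. This happens with ApaI in Listeria innocua, though you need to check it in Leuconostoc. Cluster everything on SmaI and see whether the failures follow particular types across runs. Where a fresh plug cuts with SmaI but again resists ApaI, while an ApaI control cuts, record "ApaI non-typeable" as part of the pulsotype. Count recurrence with those types included, and sequence representatives, since shared failure does not prove identity.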